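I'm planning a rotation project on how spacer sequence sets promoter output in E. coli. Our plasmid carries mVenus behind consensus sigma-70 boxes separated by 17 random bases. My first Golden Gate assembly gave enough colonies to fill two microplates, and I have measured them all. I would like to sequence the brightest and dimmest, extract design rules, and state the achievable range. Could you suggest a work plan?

First establish whether your colonies represent the DNA you assembled. Promoters this close to optimal can lose most variants during cloning while leaving a believable distribution. Picking more colonies cannot recover lethal variants.

1. Build two controls alongside a fresh library. Give one a suboptimal 15 bp spacer, and put the random region into a context without promoter boxes for the other. Match DNA amounts and competent cells, and replicate every assembly. These controls matter most.

2. Estimate survival as library colony yield divided by control yield. A shortfall larger than the variation between replicates suggests selection.

3. Sequence several dozen clones from each library. Compare motif frequencies with the promoterless set, which reveals synthesis bias, and with chance, which is 1/4^k for k specified bases at a fixed position. Check the extended −10 motif, expected in about one clone in sixteen. Your bright versus dim comparison would miss anything enriched in both.

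4. Rebuild with a different ribosome binding site strength, recloning your best promoter as a reference. If stronger promoters emerge only with weaker translation, protein burden was limiting. An unchanged ceiling does not establish a true maximum, because transcription or the RNA itself may cause the harm.

5. Fix each enriched motif in an otherwise random library and measure output. A motif can be common because it rescues cells by weakening the promoter. Even the extended −10, which helps poor promoters, can lower output when present in tandem with consensus boxes, probably by hindering polymerase escape.

If you find selection and need the full range, try repression until measurement, a single-copy construct, or an unrelated reporter. These remedies are unproven, so accept one only when yield and composition approach the controls. Meanwhile, report your highest value as a lower bound on the maximum.

Evidence across hosts, vectors and reporters is thin, so let your own controls decide. If they match your library, use ordinary sampling statistics.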